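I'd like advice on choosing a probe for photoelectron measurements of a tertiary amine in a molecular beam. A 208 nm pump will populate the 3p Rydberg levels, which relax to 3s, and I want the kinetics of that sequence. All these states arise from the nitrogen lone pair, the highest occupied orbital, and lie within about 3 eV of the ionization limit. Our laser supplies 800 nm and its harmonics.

Following several states with one probe raises the question of whether it responds to them all, since any it misses will seem unpopulated. In nitroaromatics a slow step can drop out, probably because the intermediate has a deeper hole than its neighbours and so needs a cation state that the probe can't reach.

Your sequence has no deep hole. Take the Rydberg electron away from 3p or 3s and you're left with the same lone-pair vacancy, which is the ground state of the cation. The ordinary ionization limit is therefore the right guide throughout.

Choose in the normal way. Your third harmonic, 267 nm, supplies about 4.65 eV and clears that limit with one photon. Keep it weak to limit background, measure the cross-correlation, and fit the 3p decay together with the 3s rise.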